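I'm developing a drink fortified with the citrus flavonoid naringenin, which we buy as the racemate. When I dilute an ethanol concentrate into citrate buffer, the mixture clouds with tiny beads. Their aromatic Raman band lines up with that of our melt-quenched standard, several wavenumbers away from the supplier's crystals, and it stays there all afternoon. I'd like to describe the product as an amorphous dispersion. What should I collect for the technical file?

Collect a direct test of crystallinity first. Your band argues against the supplier's crystal form only. Another lattice could share the glass's band position, and beads can crystallize without losing their outline.

Take the cloudy liquid, sediment and any surface film separately, just after mixing, at intervals through the first hour, and during storage. Examine each immediately, still wet, between crossed polarizers while rotating the stage. Look for birefringence both within and between the beads. If they are too small to resolve, use X-ray diffraction on a wet concentrate. Do not rely on second harmonic generation, because racemates often form centrosymmetric crystals that it misses.

Next, overlay complete spectra on your standards, including 2850–3100 cm⁻¹, looking for displaced peaks or extra shoulders. Follow up anything suspicious by powder diffraction on several batches, allowing for changes caused by drying.

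Write "amorphous" only for samples that match the glass throughout and show no order. Evidence for this mix-up is narrow, so these checks must establish whether it affects naringenin.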